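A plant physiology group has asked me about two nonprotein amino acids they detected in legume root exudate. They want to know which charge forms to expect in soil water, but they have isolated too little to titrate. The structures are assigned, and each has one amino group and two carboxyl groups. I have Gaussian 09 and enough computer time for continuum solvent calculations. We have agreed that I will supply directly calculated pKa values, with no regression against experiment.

Most of the relevant forms are zwitterions or anions, whose electron density reaches past the solvent cavity. How the model treats that charge matters when nothing is fitted. Routine IEF-PCM with UAKS radii could run two units high and make these compounds look too protonated. Explicitly compensated D-PCM should remove something like half a unit to a unit of error.

I'll optimize each state's best conformer with IEF-PCM/6-31+G* and take thermal corrections there. Final energies will come from `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, reading in `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That last setting supplies the compensation, and I must see it in the output, since otherwise the switch is pointless. The radii are empirical, so neither cavity nor basis gets an upgrade.

With water and hydronium calculated identically, each proton transfer gives pKa = ΔG/1.364 − 1.74, for kcal/mol, 298 K and 1 M species.

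This approach has had little testing beyond common amino acids, so glutamic acid goes first as a check. Side chains may miss by about three units, and I'll flag any charge assignment that this leaves open.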